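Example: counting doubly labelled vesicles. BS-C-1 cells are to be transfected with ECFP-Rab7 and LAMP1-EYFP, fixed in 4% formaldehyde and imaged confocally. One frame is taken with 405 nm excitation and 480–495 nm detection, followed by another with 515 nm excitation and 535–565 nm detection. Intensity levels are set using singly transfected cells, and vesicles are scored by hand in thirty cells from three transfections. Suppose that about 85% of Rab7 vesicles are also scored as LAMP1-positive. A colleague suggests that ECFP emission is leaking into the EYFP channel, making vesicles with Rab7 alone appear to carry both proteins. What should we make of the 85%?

Let's picture a vesicle carrying only ECFP-Rab7 and ask what each frame records. At 405 nm, ECFP is excited, and its emission tail does extend into 535–565 nm. That would matter if we collected both channels at once. But we collect the EYFP frame separately under 515 nm light, which ECFP barely absorbs. Its fluorescence decays in nanoseconds, so nothing carries over from the first frame, and our vesicle should be dark in the second.

To explain the count, leakage would have to rival real EYFP signal in a large share of vesicles. With almost no excitation, that is implausible, and the cells expressing only ECFP-Rab7 would show it at the same settings. The reverse leak is also negligible, since EYFP is poorly excited at 405 nm and emits very little at 480–495 nm.

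We should take the 85% at face value: most Rab7 vesicles in these transfected cells also carry LAMP1 at confocal resolution, as we would expect for late endosomes and lysosomes. The sequential imaging already deals with our colleague's concern.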